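When two things need the same scarce partner, more of one means less work from the other. Take yeast DNA repair, rebuilt in a tube. A polymerase makes background product with help from a ring-shaped clamp. Add slightly more mismatch sensor than clamp, and that product almost disappears, possibly because the sensor takes the clamps.

In chemistry we have a case where the cause is known. You want a secondary amine to attack a reactive intermediate and form a guanidine. But your base, tetramethylpiperidine, attacks it too, and your yield suffers. Each time, an addition appears to divert something that was already needed.

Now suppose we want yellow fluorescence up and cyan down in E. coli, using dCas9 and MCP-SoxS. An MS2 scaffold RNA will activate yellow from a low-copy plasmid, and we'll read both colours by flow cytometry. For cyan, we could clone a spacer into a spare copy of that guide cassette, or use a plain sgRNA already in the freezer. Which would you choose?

Either way, you are adding a second customer for dCas9. That's our clamp, or our intermediate, and the activating guide stands to lose it. What you couldn't deduce is that plain sgRNA appears to be much the stronger competitor. Even without a target it can remove most activation, and you'd think your yellow construct was poor.

The chemist can choose a base that stays out of the contest, but our repressor needs dCas9. So use the spare cassette and match the scaffolds. Yes, it recruits SoxS, but downstream of the promoter it still represses. Because other labs report mixed results, confirm that cyan falls and that inducing a targetless guide leaves yellow steady.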